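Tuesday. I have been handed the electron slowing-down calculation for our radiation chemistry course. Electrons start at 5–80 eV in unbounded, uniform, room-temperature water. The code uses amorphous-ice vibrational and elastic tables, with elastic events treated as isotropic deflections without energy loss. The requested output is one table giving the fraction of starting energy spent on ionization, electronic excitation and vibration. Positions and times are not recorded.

Do I need to replace that elastic table? It causes trouble when the answer is a distance in liquid water. Ice values scramble direction too slowly, so electrons end up too far away, especially below 20 eV, and a scale factor cannot mend every energy. For a spur size I would load liquid mean free paths with their own angular distributions. Reports on that are mixed, so I would also check against photoinjection and radiolysis distances.

But this job only counts where the energy goes among channels. An elastic event here changes direction and nothing else. There is no surface to escape through and no second material to enter, so the electron reaches its next inelastic collision with the same energy whichever way it turns. The probability of each loss channel is its cross section divided by the total inelastic cross section. The elastic value drops out.

I will keep the code as it is, run the histories, sum the losses by channel and divide by the starting energy. As usual, I will confirm that losses plus the energy left at cutoff balance the input, then send the table with its statistical errors.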